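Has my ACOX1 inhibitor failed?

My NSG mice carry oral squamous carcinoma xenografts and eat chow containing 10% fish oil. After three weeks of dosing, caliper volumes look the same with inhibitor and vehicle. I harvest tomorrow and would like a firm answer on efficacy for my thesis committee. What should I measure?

**Best answer:** Most people would reach for the balance, but weight probably misleads as volume does. With this combination, fluid, necrosis and possibly stroma can stand in for lost cancer cells.

Make living cancer your main readout. On blinded, whole sections, measure the area of pan-keratin-positive cells with intact nuclei outside necrosis. Divide by total tissue area, including necrosis and stroma, and multiply by the tumor's weight after bisecting and draining. Compare that between arms. The evidence is early, so check whether composition really differs in your tumors.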